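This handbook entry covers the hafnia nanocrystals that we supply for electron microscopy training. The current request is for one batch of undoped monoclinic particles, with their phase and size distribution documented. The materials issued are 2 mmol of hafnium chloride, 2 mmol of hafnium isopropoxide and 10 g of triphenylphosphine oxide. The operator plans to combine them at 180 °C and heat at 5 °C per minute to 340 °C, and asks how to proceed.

Use the planned ramp. The timing of addition matters in trioctylphosphine oxide, where gradual heating gives monoclinic rods and tetragonal dots require dropping the premixed solids into solvent already at 340–390 °C. This batch uses triphenylphosphine oxide, which gives monoclinic prisms of essentially the same size and shape either way.

1. Weigh and mix the precursors in a glovebox, because moisture hydrolyzes both of them.
2. Combine them with the degassed solvent at 180 °C under argon. The solvent is molten at this temperature, so the mixture can be stirred evenly.
3. Heat at 5 °C per minute to 340 °C. Work behind a shield and vent into the hood, because the vapors are flammable and corrosive.
4. Hold for two hours as a starting point, taking aliquots to see whether growth has finished.
5. Cool before washing, because the wash solvents are volatile and flammable.
6. Confirm the monoclinic phase by diffraction, since shape alone does not establish it. Measure a few hundred particles by electron microscopy to obtain a representative size distribution.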